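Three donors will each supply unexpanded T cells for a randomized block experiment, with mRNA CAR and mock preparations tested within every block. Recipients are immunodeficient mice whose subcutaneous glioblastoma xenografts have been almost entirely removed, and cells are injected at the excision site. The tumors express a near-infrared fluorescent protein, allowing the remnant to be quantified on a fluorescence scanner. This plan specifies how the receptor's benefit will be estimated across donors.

Benefit will be estimated from baseline-adjusted log fluorescence averaged over days 2–8, with treatment and donor as model terms. Scans will follow surgery and recur every other day. One-month remission remains secondary, since mock cells can later cure four fifths or more of such mice, a ceiling that blocking cannot remove. Expanding cells for roughly five days will be considered to lower it. Because the window rests on scant evidence using two doses of expanded cells, donor pilots will confirm timing and scanner sensitivity before the analysis is locked.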